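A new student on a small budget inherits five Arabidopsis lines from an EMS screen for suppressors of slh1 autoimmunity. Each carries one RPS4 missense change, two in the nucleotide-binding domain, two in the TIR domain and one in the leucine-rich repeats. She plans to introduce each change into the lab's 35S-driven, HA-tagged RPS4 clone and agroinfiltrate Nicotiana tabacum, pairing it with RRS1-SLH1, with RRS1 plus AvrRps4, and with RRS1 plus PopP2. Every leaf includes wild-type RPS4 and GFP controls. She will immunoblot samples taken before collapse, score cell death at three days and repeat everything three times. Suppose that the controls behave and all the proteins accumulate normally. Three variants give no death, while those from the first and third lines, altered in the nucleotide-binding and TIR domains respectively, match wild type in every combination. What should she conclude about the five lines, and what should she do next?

The three inactive variants are the easier part. Because they accumulate normally and the controls work, instability and failed infiltration are poor explanations. Those substitutions very probably impair RPS4 signaling, in both autoimmunity and effector responses, and are good candidates for the cause of suppression in their lines.

The first and third lines remain ambiguous. Expression from 35S in tobacco can supply far more RPS4 than the native promoter does, and death at three days is a saturating readout. A partly active protein could therefore look normal here while falling below the threshold for autoimmunity in Arabidopsis. Alternatively, EMS leaves hundreds of mutations in each line, so the RPS4 change could be a passenger beside a real suppressor elsewhere. Weak alleles seem more likely, since chance hits in the very gene that slh1 requires should be uncommon, but the assay cannot decide. Neither the tag nor random leaf variation explains much, given the shared construct, paired controls and repeats.

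Diluting the Agrobacterium might reveal a weak defect, but another wild-type result would settle nothing, and a defect would still not establish causation in the original plants. Native-promoter transgenics would be informative but laborious. Segregation tests the question cheaply, and crossing to the slh1 parent keeps the autoimmune allele homozygous throughout. It is also safer than relying on F1 complementation alone, which could mislead if suppression is semidominant.

She should conclude that three changes disrupt RPS4 function and that the other two are unresolved, without discarding those lines or calling them new suppressor genes. Next she should backcross the first and third lines to slh1, raising the parent warm enough to suppress its autoimmunity, then score the F2 at the restrictive temperature and genotype about thirty fully suppressed plants per cross. Cosegregation would support a weak RPS4 allele, barring a closely linked mutation, whereas independent segregation would justify mapping another locus.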